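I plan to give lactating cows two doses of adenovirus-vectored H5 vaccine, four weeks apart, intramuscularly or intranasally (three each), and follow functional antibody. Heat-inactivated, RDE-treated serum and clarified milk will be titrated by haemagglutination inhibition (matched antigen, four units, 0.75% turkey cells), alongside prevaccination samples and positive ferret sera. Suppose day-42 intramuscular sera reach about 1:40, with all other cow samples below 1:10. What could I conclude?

You could conclude that intramuscular vaccination induced a modest serum haemagglutination inhibition (HI) response, stronger than intranasal vaccination in these few cows. You couldn't conclude that the intranasal animals, or the milk, lack functional antibody.

The positive result looks sound, since the prevaccination samples are negative and RDE deals with nonspecific inhibitors. What gives me pause is how much the negatives can tell you. HI detects antibodies that block attachment, mostly by binding near the receptor site. It misses stem antibodies that prevent fusion, and it tends to be less sensitive than neutralisation for H5, particularly with avian red cells. The ferret sera show that the assay works, but they don't establish that it detects weak bovine responses.

Would that matter here? With titres in the hundreds or thousands elsewhere, a negative would at least imply a huge difference. But your best samples are only two dilutions above the detection limit, so a response just eightfold lower disappears. Mature milk also contains roughly a few percent of the serum IgG concentration, so antibody transferred from a 1:40 serum would be expected to read negative.

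I'd report those samples as below the HI detection limit, then run H5 pseudovirus neutralisation on the same sera and milk, with prevaccination milk as the background control. An H5 IgG and IgA ELISA, including nasal secretions, would help establish whether the intranasal route produced a response at all.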